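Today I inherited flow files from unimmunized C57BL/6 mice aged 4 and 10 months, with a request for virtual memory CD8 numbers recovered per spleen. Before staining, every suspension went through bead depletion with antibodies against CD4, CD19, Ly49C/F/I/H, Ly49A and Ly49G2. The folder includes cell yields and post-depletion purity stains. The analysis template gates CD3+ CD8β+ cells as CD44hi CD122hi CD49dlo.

Hastily subtracting an allowance for regulatory cells would make my counts too low. Ly49+ CD8 regulatory cells distort this gate in whole spleen, particularly around middle age, but our depletion cocktail has already removed them. I can use the template as it stands, multiply each gated fraction of live cells by that sample's viable yield, and compare the ages. Experience with this subset differs across labs, so I will look through the purity stains as usual and state in my report how the cells were prepared.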